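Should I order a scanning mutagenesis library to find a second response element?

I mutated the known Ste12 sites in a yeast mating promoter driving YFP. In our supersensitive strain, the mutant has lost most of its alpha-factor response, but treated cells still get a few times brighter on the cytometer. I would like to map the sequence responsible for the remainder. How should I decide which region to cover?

First find out whether anything remains to be mapped. Supersensitive cells can gain roughly three- to fourfold in reporter protein after pheromone, independently of the promoter. If that explains your remainder, the library will reveal no second element. A dose series or a STE12 deletion cannot settle this, because the general gain behaves like induction in both, and it survives FAR1 deletion.

Run your mutant beside a YFP-free strain and two constitutive YFP strains, such as TDH3 and PGK1 promoter fusions at the same locus in the same background. Match doses and times, and retain shmoos when gating. Remove each treatment's autofluorescence to get F, then calculate the fold change in F/SSC, where SSC is linear side scatter. The correction is adequate only if the constitutive strains return to about one. Also divide the mutant's raw fold change by theirs, carrying both uncertainties.

If both estimates sit near one, skip the library. If they clearly exceed one and mRNA agrees, locate the region with truncations analyzed the same way.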